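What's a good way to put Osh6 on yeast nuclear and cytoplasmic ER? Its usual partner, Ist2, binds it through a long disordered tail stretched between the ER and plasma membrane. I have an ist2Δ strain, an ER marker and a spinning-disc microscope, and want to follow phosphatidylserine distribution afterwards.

Best answer: Any redesign by subtraction risks losing a second function and miscrediting the first. Depleting Sec22b to interrupt one trafficking route in immune cells can also wipe out certain endosomes, possibly by misrouting.

Here, subtracting the plasma membrane anchor may cost you functional Ist2, so lipid changes would be wrongly ascribed to relocated Osh6. Ist2[1–877] can mislocalize and appear to clump, whereas adding a prenyl anchor rescues it. The tail seems to require two attachments. Other labs' results vary, so check the truncation against full-length protein under your microscope.

For relocation, I'd pilot the Osh6-binding segment, residues 704–761, on a stable ER resident, separated by 23–40 residues. This is untested. Require a nuclear ring matching your marker, plus Osh6 recruitment that a binding-site mutant lacks, before following the lipid.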